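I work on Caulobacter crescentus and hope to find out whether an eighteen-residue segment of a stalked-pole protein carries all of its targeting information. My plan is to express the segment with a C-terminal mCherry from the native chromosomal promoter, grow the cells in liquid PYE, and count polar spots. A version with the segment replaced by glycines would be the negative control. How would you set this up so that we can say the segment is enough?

I would make monomeric superfolder GFP (sfGFP) your main tag. In liquid-grown E. coli, the plasmid-expressed peptide TlsN gives polar foci with mCherry, yet next to none with monomeric sfGFP. Weak self-association of mCherry is the suspected cause. Replacing TlsN with glycines abolishes the red foci, so your negative control could look perfect while the segment still depended on its tag.

It isn't established that this carries over to Caulobacter or to native expression, but you should not assume either protects you. Start with the following design, which checks for it in your cells.

1. Fuse the segment to sfGFP with arginine at position 206. Verify that residue in your plasmid, because your conclusion depends chiefly on this strain.
2. Make two companion strains with dimerizing sfGFP, one R206A and one N149Y. Each restores localization to TlsN. Use the same linker, integration vector, site and promoter throughout.
3. Tag the full-length protein with monomeric sfGFP, and work under conditions where it localizes. Score the fraction of cells with polar foci in every strain, comparing cells at similar cell-cycle stages.
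4. Run an anti-GFP blot to see that the fusions are full-sized and at similar levels, and confirm that each tag without the segment is diffuse. Resolve any failure here before interpreting a difference as dimerization.
5. If you also want to say the segment does the protein's job, test that in a separate assay. Reaching the pole does not demonstrate it.

If the monomeric fusion localizes, call the segment sufficient, and any matching mCherry result stands too. If none of the three localizes while the full-length control does, withhold that claim and try a longer segment. If the monomer stays diffuse and both dimerizing versions reach the pole, report the segment as sufficient when dimerized.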